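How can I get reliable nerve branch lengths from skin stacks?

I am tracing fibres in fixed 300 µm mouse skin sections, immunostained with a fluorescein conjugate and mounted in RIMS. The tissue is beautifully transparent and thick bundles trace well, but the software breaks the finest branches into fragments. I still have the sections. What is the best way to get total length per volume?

Most people would lower the tracing threshold and bridge the gaps, but that also joins noise into false branches. Try recovering signal first. Fluorescein is a xanthene dye, and the iohexol in RIMS dims that family more as its concentration rises. Antifade is unlikely to help, since the loss does not appear to be faster bleaching.

Wash a section into PBS and image some shallow fibres. Then transfer it to OPTIClear, where other solutes make up the refractive index with less iohexol. A 10 mL aqueous batch contains 2.05 mL thiodiethanol, 2.0 g N-methylglucamine and 3.2 g iohexol, adjusted to pH 7-8 with HCl. Allow six hours at 37 °C, gently shaking in three or more volumes, and mount in that liquid.

Promptly rescan those fibres at the same settings. Their background-subtracted intensity divided by the PBS value gives the retention, which will still show some loss. Evidence for skin is thin, so check that deep branches are more continuous than in RIMS. If so, treat all sections identically, retrace, and divide summed length by imaged volume.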